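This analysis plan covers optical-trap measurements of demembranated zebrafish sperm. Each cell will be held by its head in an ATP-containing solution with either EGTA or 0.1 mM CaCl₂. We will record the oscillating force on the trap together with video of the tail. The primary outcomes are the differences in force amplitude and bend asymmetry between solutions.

Both outcomes require beating cells, so ATP will be fixed before trapping begins. We will not tune it for rapid oscillation in EGTA, because concentrations that accelerate beating also reactivate fewer sperm, and 150–200 µM may leave none active in calcium. As that boundary is uncertain, we will count beating cells in whole fields at 50, 100, 150 and 200 µM ATP in both solutions, with 50 µM ADP to reduce frequency variability. Both arms will use the level giving the greatest steadily beating fraction in calcium, and each arm's fraction will be reported.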